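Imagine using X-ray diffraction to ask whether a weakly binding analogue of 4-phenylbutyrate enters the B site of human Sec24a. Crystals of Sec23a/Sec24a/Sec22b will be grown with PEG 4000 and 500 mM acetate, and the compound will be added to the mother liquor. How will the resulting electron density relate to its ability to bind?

Density averages whatever fills the pocket across the crystal. In these growth conditions, acetate fills it, sitting on the arginines your ligand needs. The ligand's share depends on each molecule's concentration divided by its dissociation constant, so abundant acetate could keep a real but weak binder out of the map. Removing acetate takes away its share. Ligands do bind in chloride soaks, though no matched acetate comparison shows how much this helps. Grow the crystals as planned, then transfer them into 10% (w/v) PEG 4000, 600 mM NaCl and 50 mM Tris-HCl pH 7.9 for soaking.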